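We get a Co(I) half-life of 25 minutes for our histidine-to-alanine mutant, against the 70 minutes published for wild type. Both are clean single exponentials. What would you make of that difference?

I wouldn't attribute it to the mutation until you've measured wild type yourself. The difference is 2.8-fold, only about 0.6 kcal/mol in barrier height, and Co(I) lifetimes can easily vary that much between labs. Clean exponentials don't settle it, since a steady oxygen leak or oxidation by protons also gives first-order decay.

Run both proteins on the same day, alternating them, with three replicates each and ideally two preps. Match the buffer and its concentration, pH, temperature, protein concentration and reduction method, paying particular attention to leftover reductant, which prolongs the apparent lifetime. Check which buffer the published value used, too. Tris can shorten the life of protein-bound Co(I) relative to phosphate, though that may not hold for your protein, so if the buffers differ, run the mutant in both. If your wild type also gives about 25 minutes, the difference lies in the conditions. If it stays near 70, you have a real, modest effect.

In that case, the interpretation depends on which histidine it is. Co(I) is four-coordinate, so losing the axial ligand wouldn't destabilise it directly, and should if anything favour it over Co(II). I'd suspect greater solvent access or looser cofactor binding, and check for free cobalamin in a spin filtrate. For a non-ligating histidine, altered proton delivery is also plausible, which you could test by comparing both proteins at two or three pH values.

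If you can't get wild type, reproduce the published conditions as closely as possible and report both numbers with their buffer, pH and temperature, without claiming that the mutation caused the difference.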